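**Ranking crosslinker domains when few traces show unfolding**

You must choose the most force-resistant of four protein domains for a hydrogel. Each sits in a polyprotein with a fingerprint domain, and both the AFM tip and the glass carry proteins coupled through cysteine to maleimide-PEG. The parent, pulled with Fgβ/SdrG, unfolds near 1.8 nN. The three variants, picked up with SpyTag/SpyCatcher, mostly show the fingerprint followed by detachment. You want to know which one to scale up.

Hold off on the ranking until you know what forces the variants experienced. Their tethers may have broken before reaching the parent's unfolding force, so missing peaks cannot establish greater stability.

**Probable cause.** Fresh maleimide-thiol adducts have a relatively weak, closed succinimide ring. Tension promotes its hydrolysis to a stronger, open form. Because Fgβ/SdrG releases and rebinds, anchors can be strengthened over many pulls, particularly on the tip. A covalent tether goes to failure on its first pull, usually before this can happen.

**Remedy.**

1. Write down every link on both sides of each experiment, marking which adducts were hydrolyzed or previously stretched. One untreated end can set the limit.
2. Keep only single tethers with the correct fingerprint.
3. Calculate loading rate as retraction speed times the slope of force against piezo displacement just before rupture. At matched rates, compare median and upper-percentile detachment forces. Avoid maxima, which grow with sample size.
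4. Where a variant stayed folded, report stability only up to the force reached. If that is below 1.8 nN, you cannot place it above the parent.
5. Preferably, remeasure the variants with Fgβ/SdrG. Stiffer cantilevers will not help.
6. If pickup must remain covalent, replace maleimide at both ends, hydrolyze the adducts in mildly alkaline buffer after conjugation, or pre-stretch below rupture. Validate any of these in a pilot, including a check that alkali leaves the proteins folded.
7. Pull one construct with untreated and pre-hydrolyzed anchors. An increase implicates the closed ring, while no change suggests incomplete hydrolysis or another weak link. This control matters because the explanation is inferred and the drop has no established size.

Choose a domain for scale-up once the tethers survive long enough to distinguish the candidates.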